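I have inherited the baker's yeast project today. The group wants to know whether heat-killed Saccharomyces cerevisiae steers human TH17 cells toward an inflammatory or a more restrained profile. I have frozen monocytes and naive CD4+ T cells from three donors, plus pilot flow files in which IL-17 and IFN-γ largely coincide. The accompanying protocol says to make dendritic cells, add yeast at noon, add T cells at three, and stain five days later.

Simply repeating this would reproduce whatever the noon-to-three schedule does. Yeast glucan engages dectin-1, and the TGF-β activation that follows takes many hours. T cells that start without that brake tend to make IFN-γ alongside IL-17, so a longer wait could give me the opposite answer.

My priority is therefore to compare 48 h with 3 h priming within each donor, keeping yeast-free DCs as controls. I'll mix the cells 1:1 and restimulate after five days. I need both the overall IL-17+ percentage and the proportion of those cells that are IFN-γ+.

Extra 3 h wells will get 20 ng/ml active TGF-β1. If co-production collapses, missing TGF-β becomes a good explanation. Extra 48 h wells will get 5 µg/ml TGF-β receptor II blocking antibody, which ought to push it back up.

I can't assume that timing from curdlan and killed Candida transfers to this yeast. I'll sample for active TGF-β with reporter cells throughout priming, including when the T cells go in. Meanwhile, I'll label the pilot "3 h priming only."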